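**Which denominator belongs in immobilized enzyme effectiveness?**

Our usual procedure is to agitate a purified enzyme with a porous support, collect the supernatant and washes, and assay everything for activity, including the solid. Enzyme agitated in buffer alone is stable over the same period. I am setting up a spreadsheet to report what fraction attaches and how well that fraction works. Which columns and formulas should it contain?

**Best answer**

Activity can disappear from a solution without any enzyme leaving it. Agitation with a support can inactivate molecules that remain dissolved, and an activity assay cannot distinguish that from attachment. Your stable control does not settle the matter, because it contains no support. A protein assay still detects the inactive molecules, so base both results on protein.

1. Record total protein, P₀ in mg, and total activity, A₀ in U, before loading.
2. Record the same totals, P₁ and A₁, for the supernatant plus all washes. Use buffer agitated with support as the protein blank. Look for precipitate, since it would be counted as attached enzyme.
3. Assay the washed solid under the same conditions as the liquids. Call its total activity A_obs.
4. Compare the specific activities a₀ = A₀/P₀ and a₁ = A₁/P₁. Attachment alone leaves them equal. A fall beyond replicate error indicates inactivation in solution.
5. Calculate **yield = (P₀ − P₁)/P₀**.
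6. Calculate **effectiveness = A_obs/[(P₀ − P₁) × a₀]**. This denominator is the activity that the attached protein originally had.
7. Mark (A₀ − A₁)/A₀ as apparent yield. Dividing A_obs by A₀ − A₁ gives effectiveness only when specific activity is unchanged.

The choice matters most when little enzyme attaches. Activity alone can make yield look about twice as high and effectiveness about half as high as they are. That size rests on little evidence, so calculate both versions for your system. For old runs lacking protein data, treat yield as an upper bound and effectiveness as a lower bound.

If specific activity falls, try slower agitation, but compare units per gram of support too, since faster mixing may still give the more active catalyst. Use this spreadsheet only for nearly pure enzyme. In crude extracts, selective binding can legitimately put activity yield above protein yield.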